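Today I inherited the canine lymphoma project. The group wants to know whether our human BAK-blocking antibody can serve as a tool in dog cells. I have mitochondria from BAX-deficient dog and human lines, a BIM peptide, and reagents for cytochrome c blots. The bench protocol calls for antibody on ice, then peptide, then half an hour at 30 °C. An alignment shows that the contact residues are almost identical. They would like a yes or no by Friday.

Above all, I need a set of tubes in which antibody meets mitochondria at 30 °C before the peptide does. I will try 0.1 mg/mL for 30 minutes, for both species, alongside the usual set on ice.

With ice alone, I could not interpret a no. Dog BAK might bind slowly and enter the assay mostly unoccupied, and once the peptide has opened the mitochondria, further binding is useless. The human control could look perfect throughout. The alignment does not settle it either, since matching contacts say little about whether a nearby loop must shift to admit the antibody. That mechanism is only a hypothesis, and the precedent is one antibody on mouse BAK, so I will check binding by native gel shift after each pre-incubation.

I also need warmed, peptide-free tubes, with and without antibody, to see whether warmth alone causes release. If blocking is incomplete, I will extend the incubation until the shift stops growing and then add more antibody, because waiting cannot improve on equilibrium. Friday's answer will include temperature, time and concentration.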